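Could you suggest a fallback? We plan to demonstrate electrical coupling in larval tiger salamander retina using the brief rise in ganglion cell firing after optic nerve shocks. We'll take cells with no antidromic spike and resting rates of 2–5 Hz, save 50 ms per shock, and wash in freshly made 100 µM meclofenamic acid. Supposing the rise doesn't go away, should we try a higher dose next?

A degraded stock is the usual suspect, but yours will be fresh. Look instead at the assumption that a response must come from neighbours because it lacks the signature of direct activation. Driving tissue hard may leave cells easier to fire without triggering them outright, and cutting their connections needn't undo that.

Your nerve shock may do this even to cells with no antidromic spike, and a negative bath shock wouldn't exclude it. If you increased the dose until firing fell, you could mistake a side effect for proof of coupling.

In salamander, the brief rise normally survives your dose, while the slower suppression disappears. Altered intrinsic excitability is a plausible contributor, though unproven. So keep 100 µM and lengthen the record. Save 320 ms before and 640 ms after each of 100–200 shocks, spaced 1–1.5 seconds apart, and compare each phase in the same cells before and during the drug. Your resting rates are high enough to reveal suppression, and its loss will tell you that the drug acted. Don't credit coupling with whatever excitation remains.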